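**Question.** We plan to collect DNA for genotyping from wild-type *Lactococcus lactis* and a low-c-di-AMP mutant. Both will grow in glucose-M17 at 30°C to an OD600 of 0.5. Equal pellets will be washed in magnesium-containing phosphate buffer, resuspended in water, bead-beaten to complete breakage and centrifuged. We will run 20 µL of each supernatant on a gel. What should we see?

**Model answer.** Cells are moving from rich broth into a standard treatment, which raises the possibility that their earlier surroundings will shape their response. Mice housed alone, for instance, can show weaker fear learning after watching others being conditioned, for reasons unknown.

Such carry-over requires a readout that depends on physiological state. When water alone must burst this mutant, that requirement is met: growth in glucose-M17 can hide the fragility seen after unsalted glucose-yeast extract broth, probably by changing turgor.

Here, however, beads break every cell, however well it would have tolerated water, and the broth does not alter the genotype being read. Expect DNA in both lanes, somewhat sheared and probably accompanied by RNA. Grow both strains in glucose-M17 as planned, extract them, and proceed to genotyping.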